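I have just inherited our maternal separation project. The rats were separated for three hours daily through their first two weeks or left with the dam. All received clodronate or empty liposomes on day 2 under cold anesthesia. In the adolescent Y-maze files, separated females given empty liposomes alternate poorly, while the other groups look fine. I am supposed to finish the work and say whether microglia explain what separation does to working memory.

Which of these females experienced only separation? None did. Each was also chilled, injected and given particles that microglia swallow. If separation needs that extra push to affect alternation, clodronate would produce exactly this rescue.

So my priority is a cohort with uninjected, saline, empty liposome and clodronate pups in both rearing conditions. I'll calculate separated minus normally reared alternation for every treatment, by sex, then estimate the differences between those effects with confidence intervals. I need matching deficits across the three controls, reduced by clodronate. If only the empty liposome rats suffer, I'll suspect the vehicle. If saline rats join them while uninjected rats don't, I'll suspect the procedure.

The evidence behind my worry is slim, so I'll also compare the percentage of unbranched microglia a day after saline or empty liposomes, watching for movement either way. I should check when microglia return and whether depletion hurts unseparated rats, too.

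Meanwhile, my draft will say that depletion prevented a separation deficit seen with empty liposomes, which may depend on the vehicle or injection.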